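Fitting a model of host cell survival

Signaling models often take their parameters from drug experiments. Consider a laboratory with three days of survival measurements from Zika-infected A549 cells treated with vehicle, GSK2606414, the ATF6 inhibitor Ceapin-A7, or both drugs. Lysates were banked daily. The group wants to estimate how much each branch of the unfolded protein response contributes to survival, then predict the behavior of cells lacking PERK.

Such estimates depend on knowing what each treatment changes on each day. In this system, GSK2606414 blocks PERK throughout, but it can also partly lower IRE1α phosphorylation at 48 and 72 hours, though not at 24. A model that simply switches PERK off credits PERK with any consequence of that second change.

Measure the inputs before fitting, particularly as this pattern rests on little evidence. Blot PERK, phospho-IRE1α and total IRE1α at every time, with loading, mock and tunicamycin controls. Score PERK by its mobility shift, because other kinases also phosphorylate eIF2α. ATF4 and spliced XBP1 make misleading late inputs, since they recede while the sensors stay phosphorylated. Check ATF6 cleavage as well.

For each day, let R equal phosphorylated divided by total IRE1α. Percent inhibition equals 100 × (1 − drug R / vehicle R). Apply a paired test to log ratios from at least three independent experiments, and review totals separately.

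Where both sensors change, enter the treatment as a joint perturbation, without equating lost phosphorylation with lost nuclease activity. Titration is worth checking but is unlikely to uncouple them. Estimating PERK's own contribution then requires depletion or an unrelated inhibitor.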